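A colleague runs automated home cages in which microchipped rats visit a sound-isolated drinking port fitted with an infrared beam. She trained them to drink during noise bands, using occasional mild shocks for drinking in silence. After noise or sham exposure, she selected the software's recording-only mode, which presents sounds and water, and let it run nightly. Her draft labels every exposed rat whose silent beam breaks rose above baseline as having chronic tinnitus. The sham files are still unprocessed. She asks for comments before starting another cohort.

Training with shock and then simply recording is a common routine, but it changes the task at the moment of exposure. Night after night, rats discover that drinking in silence costs nothing. Beam breaks can therefore rise without tinnitus. She should process the sham files, expecting those animals to cross the cutoff too.

The existing labels cannot stand. Shock-free testing can support two or three widely spaced sessions judged against the range of time-matched shams, but selecting three nights from a continuous record does not undo the intervening learning.

For the next cohort, she should use one schedule from final training to the last night, including for shams. Each rat gets the weakest one-second shock that breaks spout contact, on at most half of silent responses and never in the first two seconds. Each defined session allows two shocks per preceding band and ten overall. Such restrained punishment can preserve both control suppression and tinnitus-like drinking.

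Transfer to home cages is unproven, so she must confirm stable shams before scoring weeks five through seven.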